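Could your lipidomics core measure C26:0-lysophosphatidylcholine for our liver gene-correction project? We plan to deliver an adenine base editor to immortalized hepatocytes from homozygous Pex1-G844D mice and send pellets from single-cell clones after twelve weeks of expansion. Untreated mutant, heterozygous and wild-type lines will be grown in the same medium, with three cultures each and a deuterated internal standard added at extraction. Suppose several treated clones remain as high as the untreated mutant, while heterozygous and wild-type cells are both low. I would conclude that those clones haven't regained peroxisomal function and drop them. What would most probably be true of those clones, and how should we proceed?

Does this marker work in your cells? C26:0-lysophosphatidylcholine is best established in blood, and cultured hepatocytes could handle lipids differently. But in your scenario the mutant is high while both control lines are low. That shows the assay separates the relevant states. The shared medium makes serum lipids an unlikely explanation, and the deuterated standard covers extraction losses.

Could a corrected clone still carry old lipid? That would worry me a few days after editing, or in cells that don't divide. Here a single cell has expanded for twelve weeks. Its original stores have been diluted enormously, and peroxisomes have had ample time to recover.

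Might one repaired allele be too little? The low heterozygous line argues against that. Immortalized hepatocytes can carry extra chromosome copies, so a clone might have a smaller corrected share. Editing after the first division could also leave a mixed clone. I would expect meaningful partial rescue to give an intermediate level, though. Yours are as high as the untreated mutant.

Could cloning itself produce a high value despite rescue? A clone might elongate fatty acids unusually fast or acquire a separate transport defect. I can't exclude that in any single case. It seems an unlikely reason for several clones to land right at the mutant level. Failed editing explains that much more simply. A damaging bystander edit is also possible, but it would still leave the clone functionally uncorrected.

I therefore think those clones very probably still have deficient peroxisomal oxidation of very long chain fatty acids, most often because they were never productively edited. The measurement is a standard targeted LC-MS/MS job for a lipidomics core. Send matched pellets as planned, with results expressed per unit of protein or cell number. Drop the clones that stay high and carry the low ones forward.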